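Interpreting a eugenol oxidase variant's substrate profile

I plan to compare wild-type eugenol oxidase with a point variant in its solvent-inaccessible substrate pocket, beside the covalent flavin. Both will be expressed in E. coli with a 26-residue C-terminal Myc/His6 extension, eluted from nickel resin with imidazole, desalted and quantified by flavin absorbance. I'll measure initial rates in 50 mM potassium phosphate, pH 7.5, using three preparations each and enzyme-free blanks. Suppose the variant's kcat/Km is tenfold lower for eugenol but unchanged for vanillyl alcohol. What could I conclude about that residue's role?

Your rates, assuming you follow product absorbance, will report coniferyl alcohol formation from eugenol and vanillin formation from vanillyl alcohol. Blanks cover spontaneous oxidation, and flavin absorbance counts cofactor-bearing enzyme. If the residue had no role in substrate preference, you would expect both efficiencies to stay put or to fall together. Inactive protein or a concentration error would scale both equally, so neither explains a tenfold selective loss.

I would consider whether the Myc/His6 extension could create the difference. A tag can affect stability or assembly, but both proteins carry the same one, and the pocket is buried. To mislead you, it would have to interact with this particular substitution and alter the handling of just one of two similar phenols by nearly tenfold. That is unlikely, and I wouldn't require tag removal. Residual imidazole is similarly unconvincing after desalting, since simple competitive inhibition would reduce kcat/Km by the same factor for both substrates.

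The more relevant limit is what kcat/Km contains. It reflects binding and the steps through the first irreversible one, probably flavin reduction here. A decrease could therefore come from poorer access, less productive positioning or slower hydride transfer. An unchanged value for vanillyl alcohol could also conceal a change in a step that doesn't limit that parameter. This restricts the mechanistic interpretation but leaves the specificity result intact.

You could conclude that the residue helps determine substrate specificity, with the wild-type side chain favouring eugenol over vanillyl alcohol tenfold relative to its replacement. That corresponds to about 5.7 kJ/mol at 25 °C. The original side chain is not essential for flavin catalysis in general, and a role in accommodating or orienting the allyl group is a reasonable hypothesis. Establishing direct contact or the affected step would take a structure or stopped-flow reduction measurements.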